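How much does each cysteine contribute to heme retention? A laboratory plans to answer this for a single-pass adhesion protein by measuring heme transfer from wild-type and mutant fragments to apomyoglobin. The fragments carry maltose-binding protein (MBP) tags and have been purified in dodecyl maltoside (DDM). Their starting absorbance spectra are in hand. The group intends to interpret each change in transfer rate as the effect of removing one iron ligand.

That interpretation requires the wild type to have the ligand in the first place. For a mixture of sites with two thiolates or one, Beer's law gives

A(λ) = cl[fε₂(λ) + (1 − f)ε₁(λ)],

where c is bound heme concentration, l is path length, f is the two-thiolate fraction, and ε₂ and ε₁ are the respective absorptivities. The first peaks near 370 and 450 nm, and the second at 370–385 nm.

A mutant left with one thiolate has f = 0. At equal heme concentration, wild type minus mutant is therefore approximately

ΔA(λ) = clf[ε₂(λ) − ε₁(λ)].

Detergent can lower f without lowering c. As f approaches zero, the difference vanishes although both samples stay colored, and the transfer assay compares two one-thiolate sites. One detergent cannot reveal whether a low f is intrinsic, so detergent must be varied.

1. Divide membranes suspended in 50 mM Tris, pH 7.4, with 150 mM NaCl. Extract for one hour at 4°C with fresh 1% Triton X-100 or 2% DDM.
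2. Spin at 40,000 × g for 30 minutes.
3. Load amylose columns equilibrated in 0.1% Triton or 0.2% DDM, wash likewise, and add 10 mM maltose to elute. MBP engineered for tighter amylose binding works in DDM.
4. Scan against matching buffers, measuring protein separately because Triton absorbs at 280 nm.
5. Compare shapes. A 450 nm peak shrinking to a shoulder suggests that f has fallen.
6. Purify all variants in parallel in the detergent preserving the split band.
7. Check coelution by gel filtration, since free hemin mimics ε₁. Add imidazole to an aliquot, where bands near 360 and 421 nm support a remaining thiolate, and confirm by electron paramagnetic resonance.
8. Measure transfer rates in that detergent, reporting both sets of spectra.

Evidence for the effect is narrow, its mechanism is unproven, and detergent concentration may contribute. Triton is a starting point, and neither preparation gives f in native membranes.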